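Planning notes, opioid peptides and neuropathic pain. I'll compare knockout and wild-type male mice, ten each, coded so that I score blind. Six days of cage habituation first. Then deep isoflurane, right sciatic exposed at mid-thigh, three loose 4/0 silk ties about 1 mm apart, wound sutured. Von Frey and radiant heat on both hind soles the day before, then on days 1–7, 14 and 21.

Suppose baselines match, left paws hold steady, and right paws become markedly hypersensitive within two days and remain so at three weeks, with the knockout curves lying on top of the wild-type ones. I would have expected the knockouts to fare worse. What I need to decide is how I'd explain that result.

Let's follow the peptide. It is made in neurons and in leukocytes around the ligatures, stored, released, and then either degraded by peptidases or bound by receptors. Only that last fraction affects withdrawal. If most stays stored or is quickly destroyed, deleting it changes little.

Could the incision or repeated testing be producing the hypersensitivity instead? Steady left paws argue against testing, and a healing thigh wound is unlikely to keep the sole markedly sensitive for three weeks. A sham would measure any early contribution, but constriction remains the convincing cause.

Could we lose a difference at the readout? If wild types already respond to the weakest filament, knockouts cannot score worse. We should look at the raw values, but a floor would have to hide the difference in both tests, including during onset, which is less likely.

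So we would say that the deleted peptides provide no detectable ongoing restraint on baseline sensitivity or neuropathic hypersensitivity in these males over three weeks. The likeliest explanation is too little spontaneous release, although remaining opioids or lifelong compensation could cover for the loss. They may still relieve pain when release is triggered, which we could test with local CRF in both genotypes. Acute naloxone in wild types would test for opioid tone that the knockout concealed.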